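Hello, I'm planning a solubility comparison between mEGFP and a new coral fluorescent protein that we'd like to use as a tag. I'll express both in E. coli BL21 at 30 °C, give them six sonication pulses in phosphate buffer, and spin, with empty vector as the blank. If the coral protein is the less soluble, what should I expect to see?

You're treating everything left after a separation as one substance. Anything else that ends up there raises the figure, and a blank lacking that material can't correct it. Chemists meet this when they burn polyamine off nanotubes to weigh the coating: coated tubes probably burn too, although the bare-tube blank survives.

Your empty vector likewise contains no fluorescent aggregates, while your coral sample might. Such clumps can be brilliant, and sonication can scatter them into the supernatant, probably by making them too small to spin down. So you could see two bright supernatants over pale pellets even if the proteins differ greatly.

Some labs find this and others don't, so split both cultures. Sonicate one half, and base your verdict on the other, rocked for 15 minutes in mild B-PER detergent at 4 mL per gram. Spin above 20,000 × g for 10 minutes and read both fractions at equal volume. An aggregating coral protein should leave a larger share in the detergent pellet than mEGFP does.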